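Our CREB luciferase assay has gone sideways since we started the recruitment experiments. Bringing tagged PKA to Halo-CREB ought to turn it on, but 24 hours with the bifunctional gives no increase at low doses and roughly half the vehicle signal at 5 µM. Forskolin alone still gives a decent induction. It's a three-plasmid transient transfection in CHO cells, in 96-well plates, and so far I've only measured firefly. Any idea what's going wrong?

My best bet is that recruitment isn't producing activation, and the drop at 5 µM is a separate effect of toxicity or reduced expression. Firefly alone can't distinguish that from CREB repression. Forskolin works through endogenous PKA and CREB, so it validates the reporter but neither fusion.

Check the drop first by running the same doses on cells with constitutive firefly and neither fusion, alongside a viability assay. If both fall, lower the dose and shorten exposure. If only firefly falls, add compound to untreated lysate just before reading, which will reveal direct luciferase inhibition. If neither falls, repeat your CRE assay with Halo-CREB but no tagged PKA, and blot for Halo and a loading control across the doses at 24 hours. Chloroalkane bridges to dTAG can deplete some Halo fusions, and your compound might do the same. If Halo-CREB fades without gaining phosphorylation, try a non-covalent pair, such as bromoTAG and dTAG bridged by BDPIC, before abandoning PKA.

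For the missing activation, I'd first suspect background and timing. Endogenous CREB competes for the reporter, excess PKA catalytic subunit can activate it without recruitment, and an early response may have faded by 24 hours. Compare vehicle wells with and without tagged PKA. If PKA alone raises the signal, use 10 to 100 times less of that plasmid.

The other likely problem is that the bridge isn't forming, through poor expression, poor entry or saturation of each tag separately at high doses. Confirm both fusions by blot and check that the compound blocks fluorescent Halo ligand labelling. Then blot for phospho-Ser133 and total CREB after one to two hours, with forskolin as the positive control. Halo-CREB runs about 33 kDa above endogenous CREB, so a selective increase in the upper band's phospho-to-total ratio shows that recruitment works and the problem lies downstream.

For the next plate, transfect in bulk before splitting, include TK-Renilla, and read triplicates from 3 nM to 3 µM at six hours. Inspect raw Renilla values as well as ratios, and include kinase-dead PKA.

If phosphorylation rises but luciferase doesn't, switch to Gal4-Halo-CREB with a UAS reporter to bypass endogenous CREB. If both tags are engaged without phosphorylation, change the tag position or linker length.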